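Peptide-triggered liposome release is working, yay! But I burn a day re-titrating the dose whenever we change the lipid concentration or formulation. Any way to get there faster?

Calibrate dose against lipid concentration, and most of that titrating becomes a calculation.

- For one formulation, find the dose giving 50% release at three or four lipid concentrations, say 25 to 200 µM. Dose against lipid should be roughly linear, so read future doses off that line. The slope is the apparent bound ratio and the intercept is apparent free peptide. They're fine for dosing, but may differ from actual binding, since release also depends on what the peptide does once bound.
- A new formulation can change both numbers, so run one plate with eight twofold dilutions around the old dose, plus buffer and Triton controls. Use a fixed read time, such as 20 minutes.
- Measure lipid after the dye-removal column, since variable recovery shifts the dose.

Keep single-use peptide aliquots ready, and checking a new batch at half, one and two times the predicted dose takes under an hour.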